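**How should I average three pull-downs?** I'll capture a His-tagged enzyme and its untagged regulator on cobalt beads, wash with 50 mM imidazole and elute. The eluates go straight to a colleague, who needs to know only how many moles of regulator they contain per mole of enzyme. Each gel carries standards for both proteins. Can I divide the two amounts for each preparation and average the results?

**Best answer:** The bottom of your fraction may depend on the top, and whenever that is so, a ratio can understate how much the top changes. With stringent imidazole washes, prey can increase the recovery of tagged bait. Someone comparing binding between variants could then divide away part of the difference.

That mistake requires treating recovered bait as a stand-in for the bait put in. Your colleague is asking what is in the eluate. If the regulator helps retain extra enzyme, that enzyme really is in the tube and belongs in the denominator.

So yes, convert each band to pmol against its own standards and divide regulator by enzyme. Label each eluate with its ratio, and give the mean and standard deviation as the composition of your preparations.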